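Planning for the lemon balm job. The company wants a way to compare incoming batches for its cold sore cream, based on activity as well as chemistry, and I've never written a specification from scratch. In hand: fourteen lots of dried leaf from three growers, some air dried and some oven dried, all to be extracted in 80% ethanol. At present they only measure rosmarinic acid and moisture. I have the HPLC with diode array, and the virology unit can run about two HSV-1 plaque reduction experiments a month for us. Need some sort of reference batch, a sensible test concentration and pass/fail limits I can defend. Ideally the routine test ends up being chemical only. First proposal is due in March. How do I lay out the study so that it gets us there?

Build the study around whether rosmarinic acid predicts antiviral potency well enough to stand in for it. First fix the extraction, for example 1 g of milled leaf in 20 mL, sonicated for 30 minutes. Profile all fourteen lots in triplicate at 330 and 280 nm, expressing chemistry and activity per dry leaf weight. Also quantify pheophorbide a at 650 nm against a standard, since traces of this chlorophyll breakdown product can inactivate enveloped viruses, even with dark incubation. Blend equal portions of the lots into a reference and store sealed aliquots at -20 °C.

Use the first virology experiment for a reference curve, roughly 0.1 to 200 µg/mL of extract, with solvent, cytotoxicity and acyclovir controls. The pigment doesn't matter in every assay, so include a pure pheophorbide a curve to check how much of each lot's activity it could explain. Preincubate extract with virus for an hour under fixed lighting, since lemon balm acts mainly before entry. Then test lots at three or four concentrations bracketing the reference IC50, as one high dose hides differences.

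Allow six further experiments, each with four or five coded lots plus the reference, mixing growers and drying methods. That tests everything twice in under four months overall. Include a deliberately degraded sample, because defensible limits need failures.

If potency tracks rosmarinic acid after allowing for the pigment, set the minimum where the lower prediction bound meets an agreed potency, perhaps half the reference if assay precision allows. Otherwise, try total hydroxycinnamic acids, retaining the bioassay if neither predicts. If all lots perform alike, use their chemical range.

In March, propose provisional limits for marker content, fingerprint and moisture, plus pheophorbide a if it contributes, to be confirmed on the next ten lots before going chemical only.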